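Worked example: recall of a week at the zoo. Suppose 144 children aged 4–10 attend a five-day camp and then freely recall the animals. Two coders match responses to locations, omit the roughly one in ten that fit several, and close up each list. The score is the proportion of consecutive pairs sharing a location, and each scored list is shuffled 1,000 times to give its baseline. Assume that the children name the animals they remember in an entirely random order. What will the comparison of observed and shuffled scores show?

The observed and shuffled scores will be about equal, with an average difference near zero at every age.

Both will generally be above zero, because some animals from the same location land next to each other by chance. For a list of ten animals, two from each of five locations, the expected score is 1/9, or about 0.11, whether the child or the computer supplies the random order.

Could omitting the ambiguous responses create clustering? Closing the gaps does make neighbours of animals that were not named consecutively. However, responses are dropped for which animal they name, regardless of position, and removing them from a randomly ordered list leaves the rest randomly ordered. The shuffles then use that same shortened list, with the same length and mix of locations. This holds even if one age group loses more responses than another.

Each child's list is thus effectively one more shuffle. Individual children will fall above or below their baselines by chance, but across all 144 there will be no systematic excess of clustering.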